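An ecologist who detects a familiar surface bacterium in an extract of fungus-farming ants will naturally place it on the cuticle. However, close relatives inhabit the gut, and only by sequencing dissected surface plates and guts separately can she tell which she has.

Similarly, protein remaining in solution after permeabilised cells are centrifuged looks cytosolic, although some may be enclosed in vesicles too small to pellet. In each case, two locations contribute to a number attributed to one.

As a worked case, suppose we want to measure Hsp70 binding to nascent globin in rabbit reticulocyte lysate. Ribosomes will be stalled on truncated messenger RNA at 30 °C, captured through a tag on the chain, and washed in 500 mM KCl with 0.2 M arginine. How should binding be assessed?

Chain and ribosome are recovered together, so their passengers are pooled. The ribosome corresponds to the gut or vesicles, and any Hsp70 it carries exaggerates globin binding.

Here, though, separation may itself add a site. Human complexes washed this way can lose their 40S subunits and retain about 0.2 Hsp70 each, probably on newly exposed eL24. For rabbit complexes this remains a suspicion.

To test it, quantify the two subunits separately, compare several globin lengths, and identify Hsp70's partners by crosslinking mass spectrometry, confirming that globin yields detectable links. Missing 40S, unchanging occupancy and contacts confined to the subunit interface would indicate background. Occupancy that changes with length, together with links to globin, would support binding.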